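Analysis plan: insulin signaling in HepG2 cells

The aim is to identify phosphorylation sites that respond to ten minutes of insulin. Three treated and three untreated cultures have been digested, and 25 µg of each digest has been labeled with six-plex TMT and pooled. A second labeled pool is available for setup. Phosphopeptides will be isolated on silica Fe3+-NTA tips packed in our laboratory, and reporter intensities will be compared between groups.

We will load the desalted pool in 0.5% acetic acid in water, at about pH 3. Conditions suitable for unlabeled digests, even 6% acetic acid, can leave TMT-labeled phosphopeptides unbound, and TiO2 also suffers losses. Neither specificity nor reporter ratios would reveal this.

Because no universal yield is established, we will first measure recovery with the setup pool. Its flow-through and washes will be dried, desalted and enriched again in the same mild buffer. We will report E/(E+F), using each peptide's first (E) and second (F) eluate areas, as an upper estimate that excludes material that never binds.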